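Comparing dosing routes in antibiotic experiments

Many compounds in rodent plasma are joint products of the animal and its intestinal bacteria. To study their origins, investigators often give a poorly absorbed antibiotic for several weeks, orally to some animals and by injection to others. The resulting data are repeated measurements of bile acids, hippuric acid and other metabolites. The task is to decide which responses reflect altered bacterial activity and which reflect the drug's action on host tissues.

An injected group must be shown to spare the gut before it serves as a systemic baseline. Renal clearance is no guarantee, as repeated intraperitoneal vancomycin can mimic oral treatment in rats.

Read the markers separately. Secondary bile acids can decline by either route, usually less after injection. Hippuric acid declines broadly, up to roughly fivefold with oral dosing, but also depends on glycine conjugation and kidney health. Increased taurine-conjugated primary bile acids indicate gut exposure more selectively, although microbial effects remain possible without them.

Provide a vehicle control for each route, standardize fasting and sampling times, and size groups from pilot variance. Model log10(value / median of concurrent untreated controls) with fixed treatment and day effects and a random animal effect. Cluster the vehicle-contrast t-values of responsive metabolites. When an injected group clusters with oral groups and several secondary bile acids decline repeatedly, do not subtract it, or microbial effects may be underestimated.

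The evidence is limited to small groups of male rats, and neither biliary delivery nor a gut-sparing subcutaneous route is established. Check fecal drug, community composition and kidney injury markers in every dosed group.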